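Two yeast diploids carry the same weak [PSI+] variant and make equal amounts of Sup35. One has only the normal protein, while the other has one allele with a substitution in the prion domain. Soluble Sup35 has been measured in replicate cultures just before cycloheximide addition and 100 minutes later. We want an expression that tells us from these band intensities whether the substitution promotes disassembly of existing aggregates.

Reading an unchanged band as "no disassembly" would ignore continuing capture. Without synthesis, soluble protein S obeys

dS/dt = release − k × ends × S,

where k is the conversion rate constant. Integrating gives

R = S(after)/S(before) = 1 + (amount released − amount captured)/S(before).

Capture dominates in weak variants, putting wild-type R below 1, so extra release may merely lift R toward 1. Therefore, test whether mutant R significantly exceeds wild-type R. Reduced capture could also raise R, so additionally require that inhibiting Hsp104 with 3 mM guanidine hydrochloride significantly lowers mutant R, restoring the decline.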